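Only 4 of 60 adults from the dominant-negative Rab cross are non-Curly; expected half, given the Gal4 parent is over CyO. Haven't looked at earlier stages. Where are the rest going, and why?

They are most likely dying before adulthood because the dominant-negative Rab is blocking essential trafficking wherever the driver is active. With 56 Curly siblings you would expect about 56 non-Curly, so survival is around 7%. Many drivers express outside their advertised tissue, and dominant-negative Rabs can also interfere with related Rabs. The count alone can't tell you when they die.

Look at the existing vials first. Dark or uneclosed pupae in numbers approaching your Curly count mean pupal death, and opening a few late ones may reveal the defect. Check for adults stuck in the food too, and keep scoring for another four or five days, since the missing class may simply be delayed.

If nearly all the pupal cases are empty, the loss is earlier. Put 100 to 200 eggs from a well-mated cross on a juice plate and count those unhatched after 36 hours at 25°C. Close to half, against a low rate in controls, means embryonic death. Otherwise, move the larvae to food and count pupae. Rebalancing the driver over a GFP-marked CyO lets you follow the affected larvae directly.

Alongside this, cross the driver to w1118, which should give half non-Curly. A shortage there points to the driver chromosome itself. If that is normal, a cross to the wild-type version of the Rab tests whether overexpression alone is harmful. Don't trust the four survivors yet, because Curly can be hard to score, especially at low temperature, and a non-virgin mother can also produce straight-winged offspring. If the Rab is tagged, check them for fluorescence.

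To recover more animals, rear at 18°C to weaken Gal4 activity, with uncrowded vials. If that isn't enough, add tub-Gal80ts, rear at 18°C and shift to 29°C for a day or two before the stage you need. A narrower driver or clones would be better if you need expression throughout development.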